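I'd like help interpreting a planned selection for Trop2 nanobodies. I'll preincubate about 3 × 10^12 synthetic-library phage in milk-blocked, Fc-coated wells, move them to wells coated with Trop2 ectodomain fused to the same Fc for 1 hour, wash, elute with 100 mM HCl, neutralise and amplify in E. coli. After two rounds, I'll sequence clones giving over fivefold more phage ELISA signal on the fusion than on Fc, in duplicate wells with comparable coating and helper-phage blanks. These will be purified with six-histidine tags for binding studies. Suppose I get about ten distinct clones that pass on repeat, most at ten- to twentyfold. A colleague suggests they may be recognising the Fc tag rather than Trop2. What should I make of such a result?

My first question is whether Fc binders could survive the depletion. A coated well holds roughly 100 ng of Fc, about 10^12 molecules. Of 3 × 10^12 phage, perhaps 1–10% display a nanobody, and even if one in ten thousand of those binds Fc, that is only around 10^7 particles. Capacity is ample, but phage diffuse slowly and many will never reach the wall, so I'd expect some Fc binders to carry through and amplify.

The ELISA, however, tests each clone directly. An Fc binder meets the same Fc in both wells and should give a ratio near one. With comparable coating, differences in accessible Fc might produce roughly twofold, well short of ten- to twentyfold. Coating by equal mass would actually put more Fc in the control well, and a saturated signal would shrink the ratio. Milk or plastic binders would also score alike in both wells.

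Could a clone recognise the fusion junction, or an Fc surface exposed only in the fusion? That is possible for an occasional clone, but the junction is tiny beside roughly 250 residues of Trop2, and adsorbed Fc presents many orientations. It is an unlikely explanation for ten distinct sequences.

I'd therefore read these as Trop2 ectodomain binders, since your Fc comparison already answers your colleague's concern. Go ahead with the His-tagged proteins. The ratios won't rank affinity, because display level and phage titre also contribute, so use the binding studies to establish affinity and recognition of Trop2 on cells.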